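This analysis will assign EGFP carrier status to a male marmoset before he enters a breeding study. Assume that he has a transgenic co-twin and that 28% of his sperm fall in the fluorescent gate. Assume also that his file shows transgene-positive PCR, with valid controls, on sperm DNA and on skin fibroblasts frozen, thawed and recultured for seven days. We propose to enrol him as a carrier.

Basis for classification. Misclassification is a risk when a male with a transgenic littermate is judged by sperm fluorescence, blood or untreated skin. A non-carrier of that background can have around a third of his sperm score positive, and his littermate's cells routinely give positive PCR results in the other two samples.

This male's classification rests on different evidence. The transgene is present in his sperm DNA, where a fluorescent non-carrier tests negative. It is also present in fibroblasts recultured for seven days after thawing, which exceeds the 5-day minimum for depleting a co-twin's cells. Those results establish carriage whatever is producing the light in his sperm, and no further genotyping is required.

Use of the flow reading. The 28% will be reported descriptively. It will not serve as an expected transmission rate, since a shift of the entire sperm peak can determine that figure even in a carrier. Transmission will be calculated from confirmed offspring genotypes.

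Decision. He will be recorded as a carrier and paired with a wild-type female as proposed.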